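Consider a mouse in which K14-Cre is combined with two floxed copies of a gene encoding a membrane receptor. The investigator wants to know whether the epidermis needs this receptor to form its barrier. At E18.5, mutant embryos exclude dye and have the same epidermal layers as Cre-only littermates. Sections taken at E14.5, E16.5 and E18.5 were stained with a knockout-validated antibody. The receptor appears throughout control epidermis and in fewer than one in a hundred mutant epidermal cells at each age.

Report that the epidermal receptor is dispensable for layering and dye exclusion at E18.5, and show the staining alongside. Such wording is unsafe when deletion is unmeasured, because an early driver can spare cells and hide a defect that a later driver would expose. Here the protein was already almost entirely absent before the barrier formed and stayed absent, so a second driver would add little. Compensation by a related receptor remains possible. Laboratories have had mixed results with drivers, so check loss afresh whenever you change the driver or allele.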